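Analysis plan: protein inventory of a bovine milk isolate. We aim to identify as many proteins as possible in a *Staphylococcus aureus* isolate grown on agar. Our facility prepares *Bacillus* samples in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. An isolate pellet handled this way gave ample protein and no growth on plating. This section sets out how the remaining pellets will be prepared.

Bead-beating in SDS or urea will be our default. Brief TFA treatment can forfeit roughly two thirds of peptide identifications in *S. aureus*, and neither sterile plates, protein yield nor success with *Bacillus* excludes that loss.

Because its size is uncertain across strains, we will divide one culture and prepare triplicates by each method. Peptide loads and acquisition will be identical, with match-between-runs disabled. We will adopt TFA only if it gives comparable fully cleaved peptide counts, precision and coverage (proteins with at least two peptides divided by protein-coding genes).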